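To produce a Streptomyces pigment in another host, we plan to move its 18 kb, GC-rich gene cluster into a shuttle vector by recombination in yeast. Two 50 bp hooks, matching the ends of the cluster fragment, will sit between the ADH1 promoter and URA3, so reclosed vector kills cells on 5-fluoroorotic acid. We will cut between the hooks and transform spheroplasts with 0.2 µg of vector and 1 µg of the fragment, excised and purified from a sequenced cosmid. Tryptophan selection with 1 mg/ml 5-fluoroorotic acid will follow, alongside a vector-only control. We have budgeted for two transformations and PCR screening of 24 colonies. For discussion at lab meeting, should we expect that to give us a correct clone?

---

The amount of target is the first thing I want to know. An 18 kb duplex weighs about 12 million daltons, so 1 µg is roughly 85 femtomoles, or fifty billion copies. For a vector of around 10 kb, 0.2 µg would be about 30 femtomoles. That puts the fragment in modest excess, with essentially no competing genomic DNA. Spheroplasts take up DNA of this size readily, so delivery should not be limiting.

High GC content makes me wonder about the hooks, but 50 bp of exact homology is enough for yeast, and these match the very ends of the fragment, where resection exposes them first. The sequenced cosmid removes the worry of mismatches. Internal repeats could cause deletions, but nothing described suggests a repetitive cluster, and occasional rearrangements would only cost a few candidates.

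GC-rich DNA also tends to lack the AT-rich elements that yeast uses as replication origins. That would matter if the insert had to supply one, but a yeast shuttle vector ordinarily carries its own, and an extra 18 kb is easily replicated from it.

Empty vector is the remaining concern. Uncut or simply reclosed molecules express URA3 and die on 5-fluoroorotic acid, for which 1 mg/ml is the standard concentration. Inserting the cluster separates URA3 from its promoter, so the desired clones survive. Some empty vectors may escape through end trimming or URA3 mutations, and the vector-only plate will show how common that is. Even if only one colony in five were correct, the chance of missing in all 24 would be 0.8 to the power of 24, about half a percent. At one in ten, it would still be only about eight percent.

Yes, I think a correct clone is very likely from two transformations and 24 screened colonies. I would tell the lab meeting that the budget is reasonable and go ahead as planned.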